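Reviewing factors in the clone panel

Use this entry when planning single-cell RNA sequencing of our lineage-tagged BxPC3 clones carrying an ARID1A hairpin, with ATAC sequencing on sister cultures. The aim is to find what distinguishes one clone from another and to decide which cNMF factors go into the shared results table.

1. Retain recurrent factors with weak coexpression and no dominant pathway. In these cells such a factor is real, so routine pruning loses biology.
2. Normalize usage to total one per cell, making cells comparable. Select each factor's top 20 genes and top 5% of usage-positive cells.
3. Measure coherence as median cell-cell and gene-gene Pearson correlations over 200 draws of up to 100 cells.
4. For clones with at least 20 cells, Spearman-correlate median usage with median distance to the clone centroid (2,000 variable genes, 30 principal components). Higher-usage clones are modestly more dispersed, on marginal evidence.
5. Establish the essential chance baseline. Independently shuffle 1,500 variable genes plus the factor's top 50 across cells, refit equally many factors, and rescore against the observed dispersions, 30 times. Look for lower similarity (two-sided) and stronger dispersion coupling (one-sided), using +1-corrected empirical P values.
6. Compare with clone-level ATAC peak entropy, since technical factors might pass step 5. Expect usage to track entropy, which also reflects depth and mean accessibility.
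7. Enter the factor by number with these results, leaving the cell-state column empty.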